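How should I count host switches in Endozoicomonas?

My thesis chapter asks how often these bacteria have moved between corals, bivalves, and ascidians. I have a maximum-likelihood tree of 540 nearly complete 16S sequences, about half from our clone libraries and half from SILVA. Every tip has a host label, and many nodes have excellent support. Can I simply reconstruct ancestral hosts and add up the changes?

That count assumes your branches trace organisms. Endozoicomonas can have divergent 16S paralogs, so one host switch may appear again in each paralog's part of the tree. Patchy sampling of copies can also invent or erase switches. Rebuild the tree first.

1. Align everything of 1,400 bases or more with individual copies from closed genomes or cloned isolates. Define types from blocks that vary within a strain in the same way across several strains.

2. Give every tip a type, including the SILVA records, and exclude those you cannot call. Use the diagnostic blocks, because no percentage threshold is established.

3. Take the type with the best reference coverage. Budget for losing on the order of a third, and record which hosts lose most. If another type is plentiful, repeat the analysis on it independently.

4. Make a fresh alignment with MAFFT Q-INS-i, including Hahella and Zooshikella for rooting.

5. Generate likelihood and Bayesian trees under GTR plus gamma, and a parsimony tree. Verify Bayesian convergence and use 1,000 bootstraps for the others.

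6. Measure pairwise conflict as the number of unshared splits divided by 2(n − 3), for fully resolved trees with n tips. It can be around two-thirds even within one type.

7. Form the strict consensus. Accept host-specific clades only if they persist there, especially those drawn from multiple animals, places, and studies.

Now reconstruct hosts on each of the three trees, and report which transitions hold throughout. Solid host clades can sit on an unresolved backbone, in which case a precise total or direction of switching is unsupported.

The size of the error from mixed paralogs is uncertain, so also map types onto your original tree. Wherever one strain's copies land in different clades, that separation cannot represent different symbionts.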